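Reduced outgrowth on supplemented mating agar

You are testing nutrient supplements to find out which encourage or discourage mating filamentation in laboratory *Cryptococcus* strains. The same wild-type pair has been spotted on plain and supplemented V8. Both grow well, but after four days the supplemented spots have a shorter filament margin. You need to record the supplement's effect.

**Possible causes:** The supplement may suppress filamentation, or it may bring the response forward. Mutants missing a mating repressor can filament at about 8 hours and later have a weaker margin than wild type. A supplement that relieved repression might look similar.

**What to do:**

1. Coat slides thinly with each agar.
2. Prepare one equal mixture of partners, diluted enough to separate cells while allowing filamentation on plain V8.
3. Spread equal volumes by tilting. Incubate at 26°C under identical light, and prevent drying.
4. Inspect at 8–9 hours, when the control should be nearly bare, then at 18 and 44.
5. At 100–200×, count filaments per microcolony in equally sparse areas well inside the spread.

**Interpretation:** Record stimulation if filaments arrive sooner and are more plentiful inside, and inhibition if they are delayed and scarcer. A short margin alone leaves the effect undecided.

**Limits:** The reversal is based on one regulator, laboratories differ in their findings, and it may not extend to supplements. Check by repeating slides and spots from the same mixture.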